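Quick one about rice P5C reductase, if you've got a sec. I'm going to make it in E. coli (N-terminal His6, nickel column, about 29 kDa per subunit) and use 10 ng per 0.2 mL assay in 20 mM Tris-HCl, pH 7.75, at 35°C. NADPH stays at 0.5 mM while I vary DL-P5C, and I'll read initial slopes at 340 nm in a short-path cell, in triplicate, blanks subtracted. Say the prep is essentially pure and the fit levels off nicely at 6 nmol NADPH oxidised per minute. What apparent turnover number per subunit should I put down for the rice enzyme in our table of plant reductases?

Let's put the arithmetic up first. Ten nanograms divided by 29,000 g/mol is about 0.345 pmol of subunits, and 6 nmol per minute is 100 pmol per second. That gives about 290 turnovers per second. Now we can ask whether anything in the preparation makes that number unrepresentative.

We might worry about the His6 tag, since this enzyme has to assemble into an oligomer. But the family builds its dimers mainly through interlocking C-terminal domains, and a short N-terminal extension is unlikely to disrupt them. To change its standing in a comparative table, the tag would need to shift activity by perhaps twofold, and nothing here suggests that. Nickel and imidazole from the column will also be diluted enormously on the way to 10 ng.

Next comes whatever arrives with the P5C. It is usually stored in acid and neutralised just before use, so adding substrate also adds salt, and plant P5C reductases respond to ions. With only 20 mM Tris, we should make sure the stock is neutralised and record the final salt concentration. That defines the conditions of an apparent constant without invalidating it. The unused D-isomer means we halve the concentration when quoting Km for L-P5C, but we don't halve the plateau rate.

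Finally, we start with 100 nmol of NADPH and consume at most about 6% per minute. Accumulating NADP+ could bend a long trace, but slopes from the first few tens of seconds involve only a few percent conversion, provided we convert absorbance using the actual path length.

So we can enter an apparent kcat of about 290 s⁻¹ per subunit. We should label it as the N-terminally His6-tagged recombinant enzyme, with saturating DL-P5C and 0.5 mM NADPH in 20 mM Tris-HCl, pH 7.75, at 35°C. Naming the cofactor matters, because the NADH value may be quite different.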